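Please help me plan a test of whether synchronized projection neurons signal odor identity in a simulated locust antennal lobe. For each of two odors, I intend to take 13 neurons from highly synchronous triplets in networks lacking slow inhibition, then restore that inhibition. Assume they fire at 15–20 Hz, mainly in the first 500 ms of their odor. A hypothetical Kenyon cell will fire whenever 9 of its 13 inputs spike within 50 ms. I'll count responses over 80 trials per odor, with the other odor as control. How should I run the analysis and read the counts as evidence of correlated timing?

Start with what reaches the detector: it keeps how many inputs fire within 50 ms and discards all finer timing. That window is about one locust oscillation cycle, so could firing rate alone fill it?

An independent Poisson neuron at 15–20 Hz has a 53–63% chance of spiking in 50 ms. At least 9 of 13 will then do so in roughly 20–45% of windows. Across ten separate windows in 500 ms, that gives a response on roughly 87–99% of trials without any correlation. Sliding windows or more regular firing push this higher. Chance therefore accounts for about 70–80 of your 80 trials, leaving almost no room to detect synchrony.

The other odor cannot resolve this. Because these neurons fire mainly for their own odor, switching odors removes the rate as well as any coordination. Expect excellent discrimination either way.

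Keep the counts as a measure of odor selectivity, but test timing against surrogates from the same odor, with slow inhibition restored. Jitter each neuron's spikes independently over about one cycle, preserving spike counts and the slow rate profile. Also assemble inputs from different trials, which tests within-trial coordination but retains stimulus-locked timing. Add a narrower detector, around 5–10 ms, set its threshold on separate simulations so that surrogates rarely trigger it, and count events as well as responding trials. Only an excess over those surrogates supports correlated timing. Near-perfect counts with the present criterion would not.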